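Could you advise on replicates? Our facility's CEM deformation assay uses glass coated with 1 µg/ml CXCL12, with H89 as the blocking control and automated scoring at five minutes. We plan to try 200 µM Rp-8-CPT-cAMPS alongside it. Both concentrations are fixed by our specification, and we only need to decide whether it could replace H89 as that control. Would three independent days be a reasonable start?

Observer bias would be the usual worry, but your scoring is automated. What catches my eye is a competitive drug facing a strong stimulus. When stimulation supplies more of the molecule that a drug competes with, the drug can fail even though its target matters.

That may well happen here. Despite Gi coupling, CXCL12 raises cAMP in CEM cells, partly through calcium, and this probably overcomes the antagonist. Anyone testing PKA's involvement would need three- to fourfold less chemokine before blaming H89's other targets.

You, however, are asking whether the compound blocks under fixed conditions. Failure disqualifies it whatever the reason, and success on a weaker coating couldn't rescue it. Go ahead with three days and no titration. Run vehicle and both drugs each day, with and without chemokine, and compare the induced shape changes, counting each day as one replicate.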